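A detector proven on one form of a target can be blind to another. Standard genome repeat-masking software finds dispersed elements and short repeats, for example, but can overlook long tandem arrays. Gene prediction then proceeds on sequence wrongly believed to be cleared of repeats.

Likewise, primers designed from the reference strain of the cattle bacterium Mycoplasma bovirhinis miss a second version of a drug-target gene. Mutations there go unread, and clean sequences overstate antibiotic susceptibility however often they are repeated.

**Worked case**

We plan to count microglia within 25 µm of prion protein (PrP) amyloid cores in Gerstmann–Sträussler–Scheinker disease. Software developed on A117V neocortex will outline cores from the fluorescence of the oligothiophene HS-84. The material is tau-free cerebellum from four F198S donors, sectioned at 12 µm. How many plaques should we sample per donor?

Every distance depends on a dye borrowed from another variant, and replication cannot recover what a detector fails to recognise. F198S cores are the counterpart of the overlooked arrays and gene: HS-84 can leave them nonfluorescent, although thioflavin S stains them. Unlike those simple omissions, this one supplies a decoy, a bright rim that is probably amyloid-β (Aβ). The software would count microglia around the wrong boundary.

Settle the outlines before the sample size. Define cores with thioflavin S, confirm them with a mid-region PrP antibody on adjacent sections, and trim away rims using each donor's Aβ immunostain. Then estimate variation within and between donors from pilot counts around those cores, and choose the number of plaques accordingly.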